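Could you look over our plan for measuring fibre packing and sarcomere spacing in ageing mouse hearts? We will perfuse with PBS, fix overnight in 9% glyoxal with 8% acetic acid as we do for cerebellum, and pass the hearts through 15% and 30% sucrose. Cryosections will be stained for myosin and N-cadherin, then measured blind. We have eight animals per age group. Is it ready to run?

The step I paused over is the one carried across unchanged from another tissue. Preparation methods are tuned by looking at particular specimens, so they offer no assurance about structures that those specimens lack. When you are measuring shape and spacing, any distortion from the preparation goes straight into the data.

Cerebellum could never have shown you what this mixture does to cardiac muscle. In mouse heart it abolishes sarcomere staining, makes the tissue brittle and shrinks the fibres, so expect muscle to fill around three-fifths of the image, against nearly nine-tenths with paraformaldehyde. The mechanism is unknown. You would lose the spacing measurement, and might read artificial gaps as the loose packing of an old heart.

Change the fixative before using these animals. Start with 3% glyoxal in PBS alone, which takes 3.75 mL of 40% stock per 50 mL. Perfuse it after the PBS and immerse overnight at 4°C. Merely reducing the acid won't do, because as little as 0.8% cuts N-cadherin signal-to-noise roughly sixfold. Leave ethanol out too. As this advice rests on little published work, first process spare hearts alongside brief and overnight paraformaldehyde controls, and proceed once the acid-free sections show clear striations and, with eosin, no widened gaps.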